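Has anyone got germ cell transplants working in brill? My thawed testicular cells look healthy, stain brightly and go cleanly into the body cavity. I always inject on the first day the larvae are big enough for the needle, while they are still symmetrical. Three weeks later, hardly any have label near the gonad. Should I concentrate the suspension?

What stands out is that your larvae are still symmetrical. Being young enough to tolerate foreign cells does not guarantee incorporation. Senegalese sole do best when metamorphosis is just starting, around day 10 at 22 °C, and injecting much earlier or later can more than halve success. That timing is approximate and may not carry over to brill. Keep your dose fixed, and inject expendable cells before metamorphosis, at first eye movement, late in metamorphosis and afterwards, across several spawns. Adopt whichever stage gives the highest fraction with gonadal label at three weeks.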